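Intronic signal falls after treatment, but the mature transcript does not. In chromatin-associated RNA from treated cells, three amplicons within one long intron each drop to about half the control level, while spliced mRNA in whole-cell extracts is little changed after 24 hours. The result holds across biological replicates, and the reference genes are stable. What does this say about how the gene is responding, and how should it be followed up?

The likeliest reading is that transcription has fallen by about half and the mRNA pool has not caught up. That would fit a long-lived message or a late response. With a 48-hour half-life, even an immediate halving of synthesis leaves about 85% of the mRNA after a day.

Faster splicing or intron degradation is the main alternative, since intronic signal reflects lifetime as well as production. Faster splicing should lower the 3' amplicon most, but slowly degraded lariats retained on chromatin may even out the drop, though this is unlikely in long mammalian introns. Faster elongation could also lower the signal, or mRNA stabilisation could be masking reduced synthesis.

Start with the existing chromatin RNA, measuring two other introns and the spliced and unspliced junctions of the original one, with no-RT controls. A drop throughout the gene with an unchanged spliced fraction favours reduced transcription. A higher spliced fraction favours faster splicing, which can affect one intron or several.

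Run the three amplicons on total RNA too, calibrated against genomic DNA. Reduced initiation alone leaves treated/control ratios flat in both fractions. A total RNA ratio rising toward the 3' end suggests faster splicing if the control signal also rises (slow lariat decay), but slower splicing if it declines.

Then measure synthesis with a 10-minute pulse of about 500 µM 4-thiouridine, followed by capture and exonic qPCR, at 2, 8 and 24 hours. Pol II ChIP across the gene is a reasonable substitute if labelling is impractical.

If synthesis is down, follow the mRNA to 48 and 72 hours. A delayed fall supports slow turnover, while a level that holds calls for a labelling chase to test for stabilisation.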